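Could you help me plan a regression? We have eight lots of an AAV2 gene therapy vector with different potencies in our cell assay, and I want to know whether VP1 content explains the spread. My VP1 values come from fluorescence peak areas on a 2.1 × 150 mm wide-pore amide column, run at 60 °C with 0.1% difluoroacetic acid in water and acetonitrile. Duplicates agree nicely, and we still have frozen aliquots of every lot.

Remeasure the aliquots with the column near 25 °C before fitting anything. At 60 °C, weaker HILIC retention lets VP1 merge partly with VP2, which can cut the apparent VP1:VP2 ratio roughly in half while duplicates still agree. You cannot assume that every lot loses the same share of VP1, so your slope could be distorted.

Load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min, leaving time for later peaks. Support for this temperature is limited, so confirm resolution, recovery and carryover with one lot at 25, 45 and 60 °C.

The proteins emerge as VP3, VP1 and VP2. Exclude from VP1 any small peak just after VP3, which is probably modified VP3. Divide each protein's area by its tryptophan count and scale the results to total 60. Check the lot ranking by intact mass spectrometry, then regress potency on the new VP1 values, treating them as relative estimates.

If overlap remains and you have no independent measurement, you can only test VP1 plus VP2 against potency.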